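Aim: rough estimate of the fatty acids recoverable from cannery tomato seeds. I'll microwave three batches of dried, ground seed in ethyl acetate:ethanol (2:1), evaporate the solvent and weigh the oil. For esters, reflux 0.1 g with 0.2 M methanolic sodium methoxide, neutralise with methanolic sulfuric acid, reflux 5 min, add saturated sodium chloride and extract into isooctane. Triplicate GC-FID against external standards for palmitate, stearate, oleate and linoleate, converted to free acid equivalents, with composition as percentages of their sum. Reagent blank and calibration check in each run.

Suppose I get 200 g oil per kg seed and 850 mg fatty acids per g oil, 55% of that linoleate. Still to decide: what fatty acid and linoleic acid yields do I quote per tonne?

A linoleate chain in your seed sits mostly in triglyceride, meeting air during grinding, hot solvent in the microwave and air again during evaporation. It could oxidise, but the oil's tocopherols offer protection, and losing a tenth would take much harsher treatment than brief extraction and prompt evaporation. Methoxide then rapidly converts it to the methyl ester, which survives the short second reflux and moves readily from brine into isooctane. It should reach the detector essentially intact.

Its neighbours, such as linolenate, palmitoleate and arachidate, make the same trip but go uncounted. They would need to exceed roughly a tenth of the total to matter for your purpose, and your four acids typically make up around 95% or more in tomato seed oil. Omitting the rest slightly lowers the total and raises linoleate's percentage, but leaves its mass unchanged because it has its own standard. Your 850 mg/g is also plausible against about 955 mg/g for pure triglyceride, and already discounts other material in the weighed oil.

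You can quote about 170 kg of fatty acids per tonne of dried seed (200 × 0.85), including about 94 kg of linoleic acid (170 × 0.55). Describe these as approximate laboratory yields in free acid equivalents, with the total covering the four major acids.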